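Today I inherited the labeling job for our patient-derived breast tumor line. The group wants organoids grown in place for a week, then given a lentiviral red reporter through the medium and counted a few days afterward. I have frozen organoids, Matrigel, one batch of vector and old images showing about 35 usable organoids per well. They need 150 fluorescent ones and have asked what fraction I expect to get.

My answer depends mostly on what I embed them in. With Matrigel alone, I should expect almost none, because the vector arrives after the gel sets. I will mix it 1:1 on ice with packed 0.5 wt% alginate microgels, seed shallowly and warm it to 37 °C for 5–10 minutes.

My instinct says that should fail too, since Matrigel still fills the spaces and ordinary alginate has a fine mesh. But neither fact predicts delivery through this mixture, and that instinct would put me more than tenfold too low. Larger pores or weak protein binding might explain the access, although neither is proven. I won't add extra alginate, since that changes the mechanics and can alter organoid shape.

I'll provisionally quote 80–90%. Taking the lower figure, 150 ÷ (35 × 0.8) means six wells. The evidence is limited to one organoid type and reporter, so I'll test dose and exposure first, with pure Matrigel, suspension-transduced and vector-free controls. I'll also count red cells within organoids at different depths before promising anything about uniformity.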